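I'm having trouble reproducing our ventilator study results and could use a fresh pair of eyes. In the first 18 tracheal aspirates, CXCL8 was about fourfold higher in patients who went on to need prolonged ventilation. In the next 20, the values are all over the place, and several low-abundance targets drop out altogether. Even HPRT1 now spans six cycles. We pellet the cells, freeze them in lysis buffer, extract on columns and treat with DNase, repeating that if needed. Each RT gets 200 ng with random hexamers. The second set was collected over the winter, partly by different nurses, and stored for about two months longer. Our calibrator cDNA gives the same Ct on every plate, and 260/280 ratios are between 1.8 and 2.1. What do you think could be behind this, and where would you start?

My best bet is that the second set contains less intact human RNA, most likely through degradation before lysis. A six-cycle HPRT1 spread with rare targets dropping out fits that, and aspirates are rich in RNases, so different nurses and longer waits could matter a lot. Two extra months in lysis buffer at −80 °C should matter little. Your calibrator clears the qPCR but says nothing about extraction or RT, and 260/280 doesn't measure integrity.

Next I'd suspect the repeat DNase treatment, especially if more winter samples needed it. Each round can lose and degrade RNA, particularly when heated with divalent cations, while carried-over DNase or EDTA can compromise the cDNA or RT. A column cleanup followed by requantification deals with the carryover. The third possibility is that your 200 ng includes bacterial RNA or residual DNA, plausible with winter infections and purulent samples. Bacterial DNA can persist through DNase, probably because tough bacteria survive the lysis buffer.

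Start by plotting raw HPRT1 Ct against time to lysis, collector, number of DNase rounds and culture results. Then take four good and four poor winter samples, plus four originals, and run Bioanalyzer or TapeStation traces and fluorometric RNA measurements. Bacterial RNA confounds integrity scores, so also compare roughly 75 and 400 bp amplicons of one human reference. Reverse transcribe the samples together with an exogenous RNA spike and no-RT controls. Smeared traces or a wider long-minus-short Ct gap with a normal spike point to degradation, a late spike points to inhibition or DNase carryover, and a high ratio of bacterial 16S to human 18S points to bacterial dilution. No-RT 16S signal well above the water control reveals bacterial DNA, which human assays miss.

If that's present, try replacing DNase by breaking the bacteria first. Vortex about a million cells for 5 minutes in RLT Plus with mixed 0.5 and 1.0 mm ceramic beads, spin at 12,000 × g for 1 minute, and pass the supernatant through a gDNA eliminator column before purifying. This sputum method needs validating on aspirates, so compare split samples with and without beads.

For degraded samples, try amplicons under 100 bp and two or three validated references, and set a quality cutoff blind to outcome. Don't count dropouts as zero expression. For new collections, keep aspirates on ice, standardise saline use and aim to lyse within 30 to 60 minutes. If the RNA is beyond rescue, a CXCL8 ELISA on any saved supernatant offers an independent test.

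I wouldn't call this a failed replication yet, although a fourfold effect in 18 patients may well shrink. Record neutrophil percentages too, since cell composition alone can shift CXCL8.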